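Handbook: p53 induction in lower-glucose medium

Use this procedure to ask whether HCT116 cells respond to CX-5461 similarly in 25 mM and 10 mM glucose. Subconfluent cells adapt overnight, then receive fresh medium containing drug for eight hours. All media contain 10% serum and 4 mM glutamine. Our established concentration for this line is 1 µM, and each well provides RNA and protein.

A hasty comparison against one shared control would mistake baseline differences for drug effects.

1. Check the recipe. When glutamine is scarce, 1 µM can fail to lower pre-rRNA or raise p53, and about 10 µM may be needed. These media supply 4 mM, so that concern does not apply.
2. Treat at 1 µM as usual, because nothing here calls for escalation.
3. Measure p53 and pre-rRNA, which confirms that the drug acted.
4. Divide by the vehicle value at the same glucose level to remove baseline shifts, then compare the responses directly.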